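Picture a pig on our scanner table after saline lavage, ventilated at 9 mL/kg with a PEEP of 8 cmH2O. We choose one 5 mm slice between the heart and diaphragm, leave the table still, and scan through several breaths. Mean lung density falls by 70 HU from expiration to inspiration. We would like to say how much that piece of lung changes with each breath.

First ask which lung you are looking at. Inspiration moves tissue caudally, so the plane fills from the cranial side. You might expect better-aerated tissue, since injured lungs collapse basally. But only the nearest few millimetres matter, and here pig lung gets denser towards the hila, by roughly 3 HU/mm. Denser tissue arrives and hides part of the fall. Our 70 HU is probably conservative, by perhaps 5–15 HU.

To estimate how much, scan three adjacent slices simultaneously during ventilation, exclude large vessels and bronchi, and regress inspiratory density on position. Call the slope g, positive when density rises cranially. Deformably register expiratory to inspiratory volume scans for the mean caudal displacement, d. Then tissue change = observed change − g × d. If g is 3 HU/mm and d is 3 mm, our −70 becomes −79 HU.

This correction has not been directly validated, and laboratories differ on the gradient. So measure your own, and check the answer by comparing tracked-tissue and fixed-plane changes in the volume scans.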